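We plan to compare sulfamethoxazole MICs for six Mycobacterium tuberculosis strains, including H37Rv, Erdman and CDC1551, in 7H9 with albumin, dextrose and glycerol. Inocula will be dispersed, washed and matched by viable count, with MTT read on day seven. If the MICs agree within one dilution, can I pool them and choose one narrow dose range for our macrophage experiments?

Most people would worry about uneven inocula distorting sulfonamide endpoints, but matching viable counts takes care of that.

I'd look instead at inferring equivalence from one sheltered condition. Systems with different weak points can behave identically until something presses on them. For example, resting sensory neurons respond no differently to a control peptide and one that unanchors their sodium channels. A difference appears after sensitization, probably because extra surface channels then depend on the anchor.

Your broth leaves out vitamin B12, which intracellular bacteria seem to acquire, and at least one of your strains has a weak point that it exposes. A pooled MIC would understate CDC1551's susceptibility, and a narrow range could miss its whole dose response.

CDC1551 lacks functional MetH and recycles methylfolate through MetE. B12 turns MetE off, locking up folate and making sulfonamides far more effective. Check metH in all six, then measure MICs in plain broth, with B12, and with B12 plus 1 mM L-methionine, keeping H37Rv as the intact reference. Begin at 1 µM cyanocobalamin and increase it until the MIC levels off. Discard any endpoint whose drug-free control fails to grow. For each strain, divide the MIC without B12 by the MIC with it. Analyse strains with large ratios separately, and extend their macrophage doses downward.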